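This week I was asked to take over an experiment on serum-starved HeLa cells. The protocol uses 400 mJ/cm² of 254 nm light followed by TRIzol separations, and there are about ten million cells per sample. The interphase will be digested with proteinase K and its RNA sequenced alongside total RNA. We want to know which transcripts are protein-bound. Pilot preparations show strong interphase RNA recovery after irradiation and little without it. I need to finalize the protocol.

The interphase goes into proteinase K, so the thing I am measuring is RNA. That settles the choice of crosslinker.

UV becomes a handicap when the aim is to identify proteins from scarce material or carry them through a second enrichment. It probably links only a small fraction of bound protein, and in that setting I would use 0.1% formaldehyde for 10 minutes to recover much more. Here, however, a few crosslinks are enough to bring a transcript to the interphase. The proteins that escape were never going to be measured, and the pilot already shows that the RNA arrives in a UV-dependent way.

I will keep the irradiation at 400 mJ/cm², perform three separations, digest the protein and purify the RNA for libraries. Each condition will have replicates, matched total RNA and an unirradiated control, and I will check RNA integrity before sequencing. I will report which transcripts are recovered as protein-bound, without treating that as a measure of how much protein each carries. The protocol can go ahead as written.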